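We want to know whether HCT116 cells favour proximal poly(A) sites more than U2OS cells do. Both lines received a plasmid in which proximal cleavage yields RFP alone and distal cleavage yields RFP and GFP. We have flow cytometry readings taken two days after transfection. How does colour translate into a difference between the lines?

Every transcript encodes RFP, but only long ones encode GFP. For proximal fraction p, RFP/GFP therefore approximates k/(1−p), where a control lacking the proximal site supplies each line's k.

However, p describes the template measured. Transient plasmids can give similar values in lines whose chromosomal genes differ, even while responding correctly to site strength and inhibitors.

So integrate both constructs with piggyBac, select three pools each until free plasmid clears, and compare median log2(RFP/GFP) minus the control value. Evidence that integration recovers differences is limited, so check the direction against endogenous isoforms.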